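# Keep the first GDP trace separate in fresh mitochondria

When you compare treatments across successive aliquots of freshly isolated mitochondria, a one-time drop in response can pass for a treatment effect. In wild-type baker's yeast mitochondria supplied with ATP, 1 mM GDP roughly doubles respiration in a preparation's first trace, but raises it only about a quarter afterward. The first response varies widely, but later ones are consistently weaker. The drop appears by the second trace, typically 15–30 minutes later, and the smaller response can hold for hours.

Averaging the first trace into the controls can therefore make an inert treatment look inhibitory. Balancing the order cannot cancel this within one preparation, since only one condition can go first.

## Why it happens

GDP stimulates respiration because nucleoside diphosphate kinase converts GDP and ATP into GTP and ADP, and the ADP drives phosphorylation. The cause of the drop is unsettled. One possibility is that a kinase-bound ADP pool is lost soon after isolation. Another is an early, partial loss of kinase activity or its coupling to ADP import, though the plateau argues against steady decay.

## What to do

1. Run an untreated GDP trace first, in a clean, inhibitor-free chamber. Report it separately, and log each trace's time since isolation.
2. Repeat GDP traces with vehicle about 20 minutes apart until two consecutive responses agree. A continuing fall means there is no plateau yet.
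3. Interleave treatment and vehicle traces on the plateau.
4. Finish with a vehicle trace to confirm that the plateau held.

Later traces involve both older stock and used apparatus, so don't assume that waiting replaces the first run. To check, hold another preparation on ice for an hour, then run two traces. Two equally small responses point to stock age, and a drop between them to run order or apparatus.

## How far it reaches

The pattern holds for glycerol-grown BY4741 mitochondria at 28 °C with 5 mM succinate, 2 mM ATP, 2 mM MgCl2 and 10 mM phosphate. Check first with other strains, species, substrates or GDP concentrations by running three identical traces from a fresh preparation. If all three match, pool as usual.

## When the usual approach is right

Stable later traces can be averaged as technical replicates. Comparing only first traces is also fair, each from its own preparation at a matched time after isolation. In this high-phosphate medium, with the kinase absent or phosphorylation blocked, there is no GDP stimulation to set aside.

Decide beforehand which response you are studying, then compare first traces across preparations or later traces on a confirmed plateau.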